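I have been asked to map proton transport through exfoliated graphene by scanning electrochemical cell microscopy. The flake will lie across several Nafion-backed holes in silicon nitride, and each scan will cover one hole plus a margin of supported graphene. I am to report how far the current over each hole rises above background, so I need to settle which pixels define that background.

Supported crystal is not always silent: in exfoliated monolayer hexagonal boron nitride on this same kind of chip, some wrinkles carry proton current from a hole out over the nitride. That isn't established for graphene, but leaving wrinkles out costs me only a few pixels. If I averaged the whole margin and any did conduct, I would subtract too much from every hole.

So I'll get an atomic force micrograph after the Nafion goes on, wide enough to show adjacent holes, and lay it over the current map. Once I've traced the wrinkles, I'll average settled current from flat supported graphene well away from them and from the rims.

Bright wrinkles and rims over the holes are expected in graphene and stay in the signal. A strong Raman D peak or a helium leak still disqualifies a device.

If the margin has active pixels on a wrinkle leading to any hole, I'll list them separately and claim no mechanism. If they have no such connection, I'll look for a leak or damage.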